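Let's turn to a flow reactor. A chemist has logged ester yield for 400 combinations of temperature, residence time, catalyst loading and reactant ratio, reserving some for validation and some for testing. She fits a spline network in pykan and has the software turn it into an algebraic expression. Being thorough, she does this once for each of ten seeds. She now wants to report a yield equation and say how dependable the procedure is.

What has she left out? She has never run the same seed twice. Matching elementary functions to splines can apparently turn minute numerical differences into very different formulas, and that step is the same whatever instrument supplied the data. Her ten results mix training variation with conversion variation.

So take at least three seeds, including the worst and the one you'd publish, and run each about six times, in one session and in new ones. Check that the networks agree. Show each pruned network all the training data just before converting, then tune the constants together for about 200 steps without the sparsity penalty. Save everything, because a seed won't necessarily bring a formula back.

Now ask how well each equation, e, copies its network, n, on validation points. That's fidelity: 1 − Σ(e − n)²/Σ(n − mean(n))². Below about a half, call it a failure. That's only a rough guide, so check yield error too. Choose before testing, and report spread and failures within and between seeds separately.

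Or train with Chebyshev edges, and you'll have nothing to convert.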